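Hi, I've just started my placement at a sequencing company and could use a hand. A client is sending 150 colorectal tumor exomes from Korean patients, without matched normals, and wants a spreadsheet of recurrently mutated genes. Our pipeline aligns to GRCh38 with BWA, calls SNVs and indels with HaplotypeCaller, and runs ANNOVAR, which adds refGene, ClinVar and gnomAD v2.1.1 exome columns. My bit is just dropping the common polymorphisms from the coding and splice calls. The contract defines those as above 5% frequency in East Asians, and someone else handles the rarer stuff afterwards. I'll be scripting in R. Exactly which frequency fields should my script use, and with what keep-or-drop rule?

A frequency filter works when the database represents the right population and describes each allele the same way our calls do. The population side looks fine. gnomAD v2.1.1 has about nine thousand East Asian exomes, including Koreans, which is ample for a 5% threshold. The contract points us to AF_eas, since overall AF or AF_popmax would drop variants that are common only elsewhere.

Having tumors without normals doesn't upset this step. We are using population frequencies, so purity and copy number don't enter the rule, and somatic hotspots come nowhere near 5% in gnomAD. Rare germline variants will survive, but those belong to the next person.

Matching alleles is where our case differs. Version 2.1.1 was called on GRCh37, and its GRCh38 table is a liftover. Some regions did not transfer, and at some sites the reference base changed between builds. There, our alternate allele can be the old reference allele, which had no variant record of its own. A common polymorphism can therefore arrive with an empty frequency. We must keep empty values, because most true somatic mutations have them too, so that polymorphism would pass.

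Such sites are a small fraction of the exome, but each could appear in dozens of our 150 patients and push its gene up a recurrence table. The later filter could also mistake them for novel variants. A database called directly on GRCh38 closes that gap with one extra annotation run.

Add ANNOVAR's hg38 gnomad41_exome annotation. Drop a variant if either gnomad41_exome_AF_eas or the existing v2.1.1 AF_eas exceeds 0.05, and keep everything else, including variants missing from both. In R, convert "." to NA, make both columns numeric, and treat NA as not exceeding the threshold. I am confident in this rule, though unsure how many extra polymorphisms it will catch.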